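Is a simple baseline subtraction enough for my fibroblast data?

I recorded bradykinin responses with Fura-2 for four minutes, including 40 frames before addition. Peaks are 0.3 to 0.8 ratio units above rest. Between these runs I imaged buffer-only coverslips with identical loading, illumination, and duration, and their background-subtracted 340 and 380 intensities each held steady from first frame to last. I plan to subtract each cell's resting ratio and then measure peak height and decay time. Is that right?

Subtract each cell's resting ratio, just as you propose. Calculate it from aligned, background-subtracted images by averaging the 40 frames before bradykinin, leaving out values more than two standard deviations away.

A constant baseline misleads when the 340 and 380 signals fade at different rates, because the resting ratio then wanders and distorts both height and decay. In that case you would fit an exponential to the pre-stimulus ratio alone, project it forward, and divide it out. Your buffer-only coverslips show that neither signal fades over a full run under your conditions. There is nothing to remove, and extrapolating a fit to baseline noise would only add uncertainty.

Take the maximum of the subtracted trace as A, call its time tp, and fit the descent with A·exp[−(t − tp)/τ]. Your decay time is τ. Check the residuals, and include a constant if a cell settles on a plateau, since calcium can stay up after stimulation. Be wary of very large τ values from faint cells, where the tail may be mostly noise.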